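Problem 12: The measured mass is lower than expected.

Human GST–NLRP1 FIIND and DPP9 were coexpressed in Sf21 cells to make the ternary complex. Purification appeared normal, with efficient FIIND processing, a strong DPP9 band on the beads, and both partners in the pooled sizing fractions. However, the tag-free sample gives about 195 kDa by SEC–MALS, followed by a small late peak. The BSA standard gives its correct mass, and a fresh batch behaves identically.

The likely cause is a shortage of free UPA. ZU5 keeps hold of UPA after autocleavage, so improving cleavage will not help. Weak binary binding carries DPP9 through purification but fails on analytical dilution, leaving DPP9 dimer and a little FIIND.

Repeat the expression with an additional virus encoding SUMO fused directly to UPA at residue 1213. Purify as before, inject at 0.5–1 mg/ml, and fit the leading peak by itself, expecting 250–265 kDa. Not every lab sees this behavior, so verify the shift against a batch lacking SUMO–UPA.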